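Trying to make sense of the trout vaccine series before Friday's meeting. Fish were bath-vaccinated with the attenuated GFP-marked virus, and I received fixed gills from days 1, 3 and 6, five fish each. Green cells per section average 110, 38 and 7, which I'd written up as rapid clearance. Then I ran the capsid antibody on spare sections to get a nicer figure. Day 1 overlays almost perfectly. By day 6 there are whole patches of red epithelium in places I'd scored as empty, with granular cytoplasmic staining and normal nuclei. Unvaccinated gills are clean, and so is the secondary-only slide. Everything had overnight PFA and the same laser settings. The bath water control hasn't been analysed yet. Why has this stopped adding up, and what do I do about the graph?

My best bet is that capsid is outlasting GFP in infected cells. Viral structural proteins can accumulate in stable inclusions while soluble GFP is lost faster, so the markers agree early, but counting green cells misses later infection and exaggerates clearance. Your day 1 overlap and later granular staining in intact cells fit this, though it needs checking for your virus. Define infection by capsid staining, with or without GFP, remembering that lingering capsid doesn't prove ongoing replication.

The next possibility is that the virus is losing GFP expression as it replicates. Inserts can be deleted or mutated, and those variants often outgrow the marked virus. Capsid-only patches also fit local spread of such a variant, possibly one already in the stock. Less likely, cells have taken up viral debris, or GFP is present but too dim after fixation. Your controls and matched processing argue against antibody background or imaging differences.

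Before Friday, stain spare sections from all fifteen fish for capsid alongside anti-GFP in far red. If anti-GFP lights up the patches, the protein is there but weak or nonfluorescent. If it doesn't, the other explanations remain. Score fields chosen systematically on the nuclear channel, blind to day, as the percentage of epithelial area that is capsid-positive, setting the threshold from your controls. Then record the fraction of capsid-positive cells lacking GFP in each fish.

To test for a variant, ask today whether frozen or RNAlater gills exist. PCR across the insert (RT-PCR for an RNA virus), followed by sequencing, would reveal deletions or mutations when you compare day 6 with the stock and bath water. Culturing capsid-positive, nonfluorescent foci from frozen gill would show infectious virus that has lost the marker. If you only have fixed tissue, in situ hybridisation for viral transcripts is the best fallback. The bath water alone can't tell you what happened in the gills.

Keep the graph, but relabel it as GFP-positive cells per section, show individual fish and remove the clearance claim. Lead with the capsid measurements, or the day 1 and day 6 overlays if time runs out. On Friday I'd say, "GFP-positive cells fall sharply, but capsid is still present at day 6, so GFP alone overstates clearance and we're rescoring by capsid."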